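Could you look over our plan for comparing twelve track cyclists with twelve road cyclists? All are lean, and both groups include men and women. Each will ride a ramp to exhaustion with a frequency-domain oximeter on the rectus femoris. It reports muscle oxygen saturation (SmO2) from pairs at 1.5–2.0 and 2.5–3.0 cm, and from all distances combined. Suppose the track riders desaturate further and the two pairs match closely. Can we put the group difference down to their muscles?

You need one more measurement first, which is the thickness of the fat under the probe. In lean athletes doing this test, those two pairs give similar SmO2 and similar falls, yet people with thicker fat show smaller falls in the combined estimate. That happens even where the fat is typically only about 5 mm thick. Both pairs look through it, and two readings with a common bias can match very well.

1. Mark the same rectus femoris site on every rider and take a caliper skinfold there before exercise, however lean the rider looks. A fold contains two layers, so halve it to estimate the thickness over the muscle.

2. Put everyone through the same light pedalling and the same ramp. Record sex, fitness and final workload.

3. Using all distances combined, calculate each fall as SmO2 during light pedalling minus SmO2 at exhaustion.

4. Plot fall against thickness, with different symbols for track and road. This is the step that matters most, because it shows whether the riders who desaturate furthest are also those with the thinnest covering. Where numbers allow, compare riders of the same sex and similar fitness.

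5. Fit a slope with its confidence interval. A flat line is reassuring only when that interval is tight.

6. If falls shrink as thickness rises, first try comparing track and road riders matched for thickness, or fit fall = intercept + b × thickness + c × group. Then see how much of the group difference remains, and how precisely it is estimated.

A downward slope need not be wholly optical, since riders with thicker fat may really desaturate less because of sex, fitness or the workload they reach.

Cite the matching pairs as evidence that choosing between those separations matters little for SmO2. Base your conclusion about track and road muscle on the comparison that takes thickness into account.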